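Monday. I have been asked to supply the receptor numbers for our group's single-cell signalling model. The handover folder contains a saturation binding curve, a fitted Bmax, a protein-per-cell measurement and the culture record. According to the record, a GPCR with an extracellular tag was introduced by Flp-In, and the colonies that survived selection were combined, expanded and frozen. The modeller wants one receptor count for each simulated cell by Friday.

The colonies were combined, and nobody cloned or stained them. All I know about any one cell is that it resists the antibiotic. A common integration site makes a tight spread tempting, but with some receptors these pools contain everything from blank cells to very high expressers. If half are blank, a uniform model has twice too many expressers, each with half its true count. I know of no dependable figure for how common that is, so the shape stays unknown for now.

The mean is straightforward: M = 0.602 × Bmax × P, using fmol/mg and picograms of protein per cell.

For the shape I will image the pool, find cells by their nuclei so that I keep the dark ones, and take my cutoff from the parental line. I need a chilled live stain for surface receptor and a permeabilised stain for total, because receptor can sit inside surface-dim cells. Whichever compartment our radioligand reaches goes into the model.

Then I can resample background-corrected intensities, rescaled to average M. If the modeller prefers parameters, I will report a negative fraction f and an expresser mean m = M/(1 − f). Provided the expressers look lognormal, their coefficient of variation c gives σ² = ln(1 + c²) and μ = ln(m) − σ²/2. One tight positive peak would let me use the simple narrow version.

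What if I have no images by Friday? I will send several inputs with identical M, crossing f of 0, 0.25 and 0.5 with c between 0.35 and 1.5, clearly labelled as assumptions. I will add versions with a few receptors in the negatives, since invisible receptor might still signal. If the conclusions disagree, they must wait for imaging.

Last, I will check the simulated mean, negative share and upper tail against the data. A signalling co-stain would also let me compare positive and negative neighbours within a well.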